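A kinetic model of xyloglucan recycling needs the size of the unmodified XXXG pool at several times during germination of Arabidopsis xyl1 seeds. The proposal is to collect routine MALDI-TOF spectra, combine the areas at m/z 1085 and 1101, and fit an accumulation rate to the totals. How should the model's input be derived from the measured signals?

Start from the fact that each ion's mass includes both the sugar and its charge carrier. XXXG with sodium gives 1085.338. Exchanging sodium for potassium adds 15.974, giving 1101.312. Keeping sodium and adding oxygen adds 15.995, giving 1101.333.

Oxidized XXXG is present in germinating xyl1 seed extracts, and routine TOF cannot resolve that gap. It follows that:

Area at 1101 = unmodified potassium signal + oxidized sodium signal.

One measurement cannot fix two unknowns, so the proposed slope could reflect changes in either compound.

Removing a proton instead of attaching a metal gives two measurements, 1061.341 for unmodified XXXG and 1077.336 for oxidized XXXG. To obtain them, bring glycanase-free extracts to 70% ethanol and use size-exclusion LC with high-resolution negative-mode detection, eluting in 50 mM ammonium formate with 0.1% formic acid. Confirm that 1077 fragments to 941, losing 136 Da rather than the ordinary 120.

Each area still equals an amount multiplied by a response factor, and the oxidized sugar's factor may be much larger. Therefore, integrate the ions separately, calibrate 1061 against an XXXG standard, and fit the rate to those amounts.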